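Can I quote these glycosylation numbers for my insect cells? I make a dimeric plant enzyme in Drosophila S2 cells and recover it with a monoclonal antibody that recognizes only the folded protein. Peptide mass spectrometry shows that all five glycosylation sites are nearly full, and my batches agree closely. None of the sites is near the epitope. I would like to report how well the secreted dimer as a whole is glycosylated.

Best answer: Those numbers describe only the captured dimers. A conformation-dependent antibody can select better-glycosylated molecules, inflating occupancy even at distant sites, possibly by 20 percentage points or more. Every batch would share that bias. Evidence is limited, so test your enzyme. Tag it and split at least two independent harvests between antibody purification and tag capture followed by size exclusion, keeping the dimer peak. Calculate glycosylated signal over glycosylated plus unglycosylated signal, and compare each site's gap between routes with batch variation. Quote the tag-purified values for secreted dimer.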